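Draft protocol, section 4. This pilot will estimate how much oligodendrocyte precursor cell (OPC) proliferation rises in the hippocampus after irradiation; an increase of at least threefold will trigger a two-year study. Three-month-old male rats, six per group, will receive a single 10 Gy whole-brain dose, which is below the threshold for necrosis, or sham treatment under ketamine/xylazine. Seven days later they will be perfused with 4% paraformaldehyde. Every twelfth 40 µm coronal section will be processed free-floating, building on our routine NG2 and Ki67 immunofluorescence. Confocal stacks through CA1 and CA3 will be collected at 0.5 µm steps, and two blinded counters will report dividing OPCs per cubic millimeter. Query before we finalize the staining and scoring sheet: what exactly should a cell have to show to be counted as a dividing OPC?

The natural rule from your routine stain is a Ki67-positive nucleus within an NG2-positive cell, so I am considering what else could look like that a week after irradiation. A dividing neighbor lying above an OPC could in a projection, but your 0.5 µm stacks should resolve that when read plane by plane. Ki67 marks cells in cycle rather than completed divisions, and some damaged cells may retain it while arrested. That limits the wording of your result, though sustained cell cycle exit generally removes Ki67, so it remains a reasonable pilot measure.

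Cell identity worries me more. NG2 is also made by pericytes and can appear on activated microglia and macrophages after injury. Staying below the necrosis threshold makes heavy macrophage infiltration less likely, but 10 Gy can still provoke microglial and vascular responses. Any such cells entering the cycle could be counted preferentially in the irradiated group, and against a low sham baseline, a few could contribute much of a threefold rise. Blinding would not help, because both counters would see the same convincing double label.

Shape alone is an unreliable remedy, since reactive OPCs can shorten and thicken their processes, and real OPCs also sit beside vessels. Excluding Iba1-positive cells would leave the pericytes. A nuclear lineage marker deals with both, and puts the evidence for identity in the same compartment as Ki67. Olig2 is absent from pericytes and microglia, while retaining NG2 excludes mature oligodendrocytes and should exclude the occasional Olig2-positive astrocyte.

I cannot say that miscounting would occur, but I am confident one extra channel is justified with two years at stake. Add Olig2, and count a cell only when the same nucleus is positive for both Ki67 and Olig2 and is enclosed by an NG2-positive cell body through consecutive optical planes.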